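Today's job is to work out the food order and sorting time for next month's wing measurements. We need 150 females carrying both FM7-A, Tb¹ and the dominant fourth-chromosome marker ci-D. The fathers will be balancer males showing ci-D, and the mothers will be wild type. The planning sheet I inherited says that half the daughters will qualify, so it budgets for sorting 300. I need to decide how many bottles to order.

The order depends on that one half, and I cannot assume it. FM7-A is an X;4 translocation. Its large piece, Ts(1), carries Bar and Tubby. Its unmarked piece, Ts(4), is a whole fourth chromosome joined to the rDNA and essential X tip.

First, I write out both pieces. The fathers are Ts(1)/Y; Ts(4)/ci-D. Daughters receiving ci-D normally miss Ts(4), so they have only one X tip and may survive poorly.

Second, I check that the parents can exist. These fathers can, because they retain Ts(4). Males with two ordinary fourths would die, unless a duplication such as Dp(1;f)1187 supplied the tip.

Third, I estimate the useful fraction of daughters as p = tv/(tv + 1 − t). Here t is the share of Ts(1)-bearing sperm carrying ci-D, and v is the relative survival of the resulting daughters. Guessing one half for each gives one third, so I would sort 150/p = 450 daughters. However, that survival figure is rough and t is unmeasured. Because rDNA mediates X–Y pairing, Ts(4) might segregate away from the Y and into daughters, making my class far rarer.

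Fourth, and most important for the order, I run a pilot of this exact cross and score the sexes separately. I take the lower binomial confidence limit for the marked fraction among daughters and divide 150 by it. If that limit were 0.10, I would budget for 1,500 daughters. Dividing by the pilot's daughters per bottle gives my bottle count.

Finally, I can verify our stock by crossing balancer females to males homozygous for a recessive fourth-chromosome marker, then backcrossing the balancer daughters. An intact balancer gives the marker in about half the balancer sons. The translocation gives essentially none, although marked balancer daughters appear. If the project can use FM7c instead, I will suggest rebuilding from a clean stock of it.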